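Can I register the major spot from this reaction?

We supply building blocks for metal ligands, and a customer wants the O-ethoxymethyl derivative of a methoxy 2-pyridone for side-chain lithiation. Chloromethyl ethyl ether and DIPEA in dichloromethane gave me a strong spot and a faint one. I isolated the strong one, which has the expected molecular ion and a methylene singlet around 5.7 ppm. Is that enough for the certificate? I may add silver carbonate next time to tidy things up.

It is not enough, because the N-alkylated isomer can match both observations, and the faint spot may be your target. With this reagent, less polar solvents can favour nitrogen. Silver carbonate, despite its reputation with ordinary alkyl halides, may tidy the reaction by giving only the wrong isomer.

Use HSQC to find the carbon bearing those singlet protons. Expect about 91 ppm for the O-ether and 71–78 ppm for the N-isomer. HMBC cross-peaks to both ring carbons beside nitrogen confirm the latter.

For the next batch, try dry DMF at 0.3 M without silver. Add 2 equivalents of DIPEA, then 3 of the chloroether, handling it as a volatile carcinogen. After 3 hours at room temperature, add water, extract into ethyl acetate and check the crude ratio. Start the column at 9:1 hexanes/ethyl acetate. The solvent trend has little precedent behind it, and dichloromethane sometimes serves, so test on a small scale.

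Your customer cannot simply use either isomer. An N-protected pyridone can develop the usual anion colour with LDA and then fail to add to a ketone.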